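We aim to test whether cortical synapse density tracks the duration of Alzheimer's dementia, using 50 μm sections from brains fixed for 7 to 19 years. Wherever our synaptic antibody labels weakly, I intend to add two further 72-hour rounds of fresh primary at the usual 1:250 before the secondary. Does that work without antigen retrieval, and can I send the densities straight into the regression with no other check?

Yes, added rounds improve labeling without retrieval in Alzheimer's cortex fixed that long, and some synaptic antibodies become usable after two. Whether yours responds still needs one comparison, since unlabeled puncta would enter your regression as lost synapses. From a weakly staining case, run adjacent sections with one round, three rounds and no primary. Inspect the top and middle of each using the same confocal settings. Should contrast fail to improve, try retrieval or change antibody. If puncta stand out better at both depths, go ahead with your three-round plan.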